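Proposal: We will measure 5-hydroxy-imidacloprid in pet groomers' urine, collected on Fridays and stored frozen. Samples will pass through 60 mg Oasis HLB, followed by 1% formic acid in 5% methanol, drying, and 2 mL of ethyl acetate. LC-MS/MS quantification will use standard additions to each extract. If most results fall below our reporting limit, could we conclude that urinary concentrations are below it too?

Review: This claim concerns whole urine, although only a cartridge eluate is measured. An extraction can manufacture low results when the target's binding sends it into the waste or leaves it on the solid. With these very solvents, HLB loses about nine-tenths of 4′-hydroxy-3-phenoxybenzoic acid, possibly by gripping it too firmly, whereas Bond Elut Plexa recovers it fully. That is why unfamiliar analytes need a sorbent comparison.

Such an error requires a mismatch between compound and extraction, however. Your sole analyte is a polar neutral known to be recovered almost completely from urine on HLB under exactly these conditions. For this compound, Plexa is the poor performer.

I would therefore accept the conclusion for the samples that read below the limit. Keep the HLB procedure as written, and proceed with your ordinary blanks and quality controls.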